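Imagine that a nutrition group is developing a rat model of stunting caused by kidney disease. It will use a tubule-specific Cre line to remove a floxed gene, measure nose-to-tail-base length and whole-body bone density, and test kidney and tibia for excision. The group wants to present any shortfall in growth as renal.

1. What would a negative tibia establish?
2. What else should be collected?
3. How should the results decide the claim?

1. An excision test speaks only for the tissue sampled, so it would establish that none was detected in tibia. In mice with γGT-Cre and floxed Fgfr1, long bone is negative while spine gives a signal, on meager evidence. Those knockouts often have curly tails and malformed vertebrae, whose cause is unknown. The pattern is known in one mouse line, so the rats need their own examination.

2. Collect spine, kidney and long bone for separate PCRs from several Cre-positive flox/+ rats and Cre-negative controls. Avoid animals with an inherited excised allele, which makes every tissue positive. Inspect tails and radiograph spines in the full cohort, including Cre-only rats, and count defects by genotype. Report limbs separately from spinal and whole-body values, with minerals and hormones.

3. A negative, normally formed spine makes the renal reading safer, although bulk PCR can overlook rare cells. Deformed vertebrae could distort length and whole-body density whatever their origin. If the spine is positive or malformed, the group should call both potentially confounded and postpone describing the stunting as renal.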